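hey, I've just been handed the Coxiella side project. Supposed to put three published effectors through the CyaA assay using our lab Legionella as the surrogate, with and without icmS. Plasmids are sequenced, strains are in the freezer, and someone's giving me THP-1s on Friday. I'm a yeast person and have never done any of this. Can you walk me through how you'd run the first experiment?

Treat the first run as a pilot, with each fusion in wild type, icmS and dotA (no secretion), plus RalF as an IcmS-independent positive control and SdeA as an IcmS-dependent one. Get BSL-2 training first, since Legionella spreads by aerosol.

1. Streak now on CYE at 37°C, with thymidine if required. Electroporate the plasmids and select, allowing four days for each round of plates.
2. Expand Friday's THP-1s in RPMI with 10% serum. Seed 500,000 per well in 24-well plates with 100 nM PMA for two days, then rest them for a day without PMA or antibiotics.
3. Start several overnight dilutions in selective AYE from two-day patches. Induce in early exponential phase with 1 mM IPTG for about 2.5 hours. Harvest all strains in late exponential phase, while the OD is still rising, saving pellets for a CyaA blot. On entering stationary phase, the icmS mutant degrades DotL, part of the secretion machinery, so even independent effectors can look dependent.
4. Infect triplicates at MOI 30 (OD 1 is roughly a billion per mL), spin at 200 g for five minutes and incubate for an hour.
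5. Wash with cold PBS, lyse as your cAMP ELISA directs, and assay two dilutions, since positives often overshoot.

Tenfold over dotA is convincing delivery. If RalF works but your fusions don't, check the blot, then try a longer infection. If RalF drops in icmS despite equal expression, harvest earlier. Some Coxiella effectors are delivered as well or better without IcmS, so don't discard that result.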